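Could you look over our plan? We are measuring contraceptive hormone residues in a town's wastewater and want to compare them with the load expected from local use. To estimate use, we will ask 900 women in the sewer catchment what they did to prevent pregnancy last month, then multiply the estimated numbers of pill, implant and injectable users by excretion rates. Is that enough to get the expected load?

Your expected load could come out too low. Women omit modern methods from open answers on a scale that can rival their omission of traditional ones, and naming implants and injectables doubles reported use in some communities.

Follow your question by describing every unmentioned method to every respondent, including apparent nonusers, for the same month. Keep both sets of answers and calculate the load from each. Other teams' results are mixed and prompts can produce overreporting, so pilot this in your catchment and ask for insertion or injection dates.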